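A hasty reader of a cancer patient's blood profile would call every CD45-positive cell a white blood cell. Some are tumour cells, which probably obtained the protein from white-cell vesicles, and so the tumour count comes out low. A marker that sorts cells well in health can cross categories in an abnormal state.

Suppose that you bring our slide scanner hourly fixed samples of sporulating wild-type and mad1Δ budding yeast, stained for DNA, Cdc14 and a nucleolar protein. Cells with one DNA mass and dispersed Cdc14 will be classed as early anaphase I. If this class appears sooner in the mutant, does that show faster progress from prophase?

Your classification also depends on one stain keeping its boundaries in abnormal cells. Where it spreads, one category gains at another's expense. Dispersed Cdc14 is your CD45, and cells yet to reach anaphase are the ones liable to be misfiled, creating an apparent head start.

Live mad1Δ and mad2Δ cells, unlike mad3Δ, often release Cdc14 before metaphase I kinetochore splitting. The cause is unknown. We would suspect the same in fixed samples, where event order is invisible, so the result wouldn't establish faster progress.

Check a costained sample for dispersed Cdc14 in cells retaining bulk Rec8. For timing, book live imaging of Rec8-GFP and Mtw1-tdTomato, and define anaphase I by abrupt bulk Rec8 loss. Measure kinetochore reclustering to splitting, which these mutants prolong, separately from splitting to anaphase, which they shorten.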